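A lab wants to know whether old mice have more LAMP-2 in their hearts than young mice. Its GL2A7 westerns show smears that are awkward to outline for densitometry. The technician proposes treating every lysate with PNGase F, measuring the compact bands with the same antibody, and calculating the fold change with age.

Question 1. What most threatens this calculation?

Answer: There may be no bands to measure. GL2A7 is expected to lose recognition after PNGase F, and empty lanes reveal nothing about abundance.

Question 2. How can the lab obtain its fold change?

Answer: It can integrate each whole undigested smear and normalize to total protein. Measuring the compact 40-50 kDa product instead requires an antibody proven to detect deglycosylated LAMP-2.

Question 3. What should precede digesting every sample?

Answer: Because findings with GL2A7 are mixed, the technician should pilot one lysate, with and without enzyme, using both antibodies.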